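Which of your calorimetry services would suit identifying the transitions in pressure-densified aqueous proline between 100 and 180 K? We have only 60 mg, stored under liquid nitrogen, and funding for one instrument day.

The service to ask for is differential scanning calorimetry with liquid nitrogen cooling and cold loading. Confirm before booking that the instrument can load below about 100 K and give a stable baseline soon after, ideally starting near 90 K. Room-temperature loading would destroy the densified state, and mechanical coolers generally cannot go low enough.

I would prepare three aluminium pans of 10 to 15 mg under liquid nitrogen and keep the rest in reserve. After an empty-pan baseline, heat the first at 10 K/min through melting to locate every event. Expect an irreversible exotherm, with any crystallization at higher temperature. Both conversion to a low-density form and simple relaxation of the dense glass can give this exotherm.

Heat the second at 30 K/min, to enlarge weak steps, just past the first exotherm. Anneal near 128 K for 30 minutes, recool and rescan. A step that repeats on cycling below crystallization supports a glass transition. A separate, lower one in the first scan supports a true conversion, while the same large step in both scans favors relaxation. The lower step may stay hidden unless your sample was annealed under pressure. Use the third to repeat anything doubtful. This should fit into one day if calibration at both rates is done beforehand.

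Weigh the pans empty and again after the run, keeping them sealed, since the melting peak gives an unreliable mass for concentrated solutions. Modulated DSC is probably too slow for this budget. These signatures vary between labs and may differ for proline, so treat the assignment as provisional until you can check the reserve by low-temperature X-ray diffraction.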